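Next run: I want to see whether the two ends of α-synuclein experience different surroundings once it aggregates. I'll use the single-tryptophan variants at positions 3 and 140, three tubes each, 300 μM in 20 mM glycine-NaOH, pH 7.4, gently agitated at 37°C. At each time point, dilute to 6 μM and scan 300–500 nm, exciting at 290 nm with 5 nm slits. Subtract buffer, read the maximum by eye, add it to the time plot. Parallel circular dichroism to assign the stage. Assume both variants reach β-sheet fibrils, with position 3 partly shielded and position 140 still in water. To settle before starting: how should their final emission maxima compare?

Tryptophan's excited state is more polar than its ground state, so mobile water around the ring lowers its energy and moves emission to longer wavelengths. A fully exposed residue peaks near 350 nm, and shielding shifts the peak towards the blue.

Position 3 should therefore finish with the shorter emission maximum. Both variants should start near 350 nm. As rough estimates, position 3 will fall to 335–343 nm as β-sheet appears, while position 140, on the mobile acidic tail, will stay around 348–352 nm.

Is reading by eye good enough? A broad, smooth peak can be placed to within roughly 2 nm, and the expected gap is about 10 nm. The 5 nm slits broaden both spectra alike, and buffer subtraction removes the water Raman band near 322 nm, so the difference should be clear.

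Plot the mean and spread of the three tubes, and compare endpoints once circular dichroism has plateaued. A lower maximum at position 3 will mean that the N-terminal site has less polar surroundings than the C-terminus in the fibrils.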